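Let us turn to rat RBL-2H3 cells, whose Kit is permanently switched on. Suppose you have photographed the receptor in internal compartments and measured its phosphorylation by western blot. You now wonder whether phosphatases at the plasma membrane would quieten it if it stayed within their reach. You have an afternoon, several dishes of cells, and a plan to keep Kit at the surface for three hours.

Give the cells two drugs at the same moment, 50 micromolar Pitstop 2 and one microgram per millilitre of filipin, and leave both on at 37 degrees.

Why two? Think of clathrin as the front door. Kit that goes through it survives for quite a while. Lock that door with Pitstop 2, and Kit seems to take a back door, through lipid rafts, to rapid destruction. Three hours later your phospho-Kit band is faint, and you credit the phosphatases when the protein itself has been lost. Filipin is there to lock the back door.

You still have to show that it worked. The evidence for rescue is slim and comes from mouse cells, and laboratories do not all agree. So compare solvent, each drug singly, and the pair. Look for Kit around the cell's rim. Then, above all, measure the mature band, at roughly 160 kilodaltons, against a loading control. Has it stayed at the solvent level? If both checks pass, you can divide phospho-Kit by total Kit and start thinking about phosphatases.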